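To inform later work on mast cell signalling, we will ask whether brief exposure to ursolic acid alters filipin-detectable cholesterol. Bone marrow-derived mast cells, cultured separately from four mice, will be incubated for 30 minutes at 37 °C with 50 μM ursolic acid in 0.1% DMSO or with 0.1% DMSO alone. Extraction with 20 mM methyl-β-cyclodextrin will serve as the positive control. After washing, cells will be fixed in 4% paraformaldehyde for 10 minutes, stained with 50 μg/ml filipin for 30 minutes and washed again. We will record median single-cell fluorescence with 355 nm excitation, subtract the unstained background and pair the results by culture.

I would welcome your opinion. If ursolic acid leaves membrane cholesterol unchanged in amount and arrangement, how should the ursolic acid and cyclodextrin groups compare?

Let's put the amounts side by side, assuming roughly a million cells per millilitre. We have a few nanomoles of cellular cholesterol, perhaps ten, against 50 nanomoles of ursolic acid, about 75 of filipin and 20,000 of cyclodextrin. Filipin is comfortably in excess, so it should not run out and flatten the differences. Cyclodextrin is in vast excess, and 30 minutes at 37 °C is enough to extract a substantial share of the cholesterol.

Ursolic acid is hydrophobic, so we could retain an amount comparable to the cholesterol even after washing. It also has a 3β-hydroxyl group, which makes us ask whether filipin might count it as sterol. To add 20% to the signal at equal loading, it would need to register about a fifth as well as cholesterol. However, filipin favours a flat sterol nucleus with an accessible hydroxyl and an aliphatic tail. Ursolic acid has two methyl groups crowding its hydroxyl, five rings, a carboxyl group and no tail, so we expect it to be a poor partner. It also lacks a chromophore at 355 nm, so it should neither fluoresce nor screen the excitation appreciably.

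What about DMSO changing cholesterol or its accessibility? At 0.1% we have about 14 mM, or one molecule per 4,000 waters, whereas marked membrane effects generally need concentrations of several percent or more. It is also washed out and is matched between the ursolic acid and vehicle groups, so any small shift cancels.

If cholesterol is unchanged in amount and arrangement, we expect the ursolic acid group to sit at about the vehicle level and clearly above the cyclodextrin group in each paired culture. As a rough estimate, cyclodextrin should leave 40–70% of the background-subtracted vehicle signal, with residual surface cholesterol and internal membranes supplying what remains.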